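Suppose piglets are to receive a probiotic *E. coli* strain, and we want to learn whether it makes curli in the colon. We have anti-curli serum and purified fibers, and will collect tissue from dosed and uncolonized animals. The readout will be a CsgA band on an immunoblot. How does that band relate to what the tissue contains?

Begin with the fiber, which survives boiling SDS and is too large to enter a gel. Only released subunits form bands, so, roughly:

band signal ∝ curli present × fraction recovered as subunits.

It follows that a blank can reflect a small value of either factor. Nor can the standard supply the second factor for tissue: one formic acid treatment yields bands from purified curli, yet leaves signal in the well with colon from *Salmonella* Typhimurium-infected mice. Hence the wells must be transferred too, with uncolonized tissue as a specificity control.

Next we need an extraction that can yield tissue bands. In those mice, three rounds do. Boil 50 mg of powdered tissue in SDS sample buffer and wash the pellet twice with water. Three times over, add 500 µL of 90% formic acid in a hood, freeze at −80°C for an hour, and lyophilize for 24 hours in acid-compatible equipment. Resuspend in sample buffer and load the supernatant unboiled.

Carryover to *E. coli* in piglets isn't established, so blot equal aliquots of one likely positive powder after one round and after three. Stronger subunit bands after three mean that one under-detects. Meanwhile, work with three and write blanks as "CsgA not detected."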